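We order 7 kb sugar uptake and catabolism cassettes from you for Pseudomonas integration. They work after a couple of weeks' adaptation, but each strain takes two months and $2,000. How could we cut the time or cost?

The best saving is probably to stop resynthesising the whole 7 kb and to build in whatever the adaptation is selecting for. I'd make these changes, in this order.

- Sequence three or four independently adapted strains and their unadapted parent, typically for $100 to $200 each. Recurring host mutations belong in a reusable starting strain, while cassette mutations or amplifications tell you which expression levels to change. Repeated stops or frameshifts in one gene argue for leaving it out. First passage the adapted strains without the sugar and retest, because a returning lag suggests physiological adjustment or unstable amplification.
- Keep backbones, promoters and shared genes as verified Golden Gate parts, and order only new genes as 1 to 2 kb fragments. That often brings the DNA cost to several hundred dollars, in exchange for about a week of assembly and whole-plasmid sequencing.
- If you use two-step allelic exchange, switch to mini-Tn7 or a serine integrase landing pad, which gives verified integrants in about a week.
- Build three or four promoter or ribosome binding site variants together and screen directly on the sugar. Keep transporter expression modest, since too much is often toxic. Include a version without the transporter, as existing uptake may suffice and one such as E. coli AraE can impair growth even in single copy. This varies with strain and sugar, so compare lag and growth rate in your unadapted host before dropping it from future orders.

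Three to four weeks and under $1,000 per strain is a reasonable target once this is set up. If the cassettes share few parts or labour is your main expense, keep ordering complete constructs, but batch them and have them delivered in your integration vector.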